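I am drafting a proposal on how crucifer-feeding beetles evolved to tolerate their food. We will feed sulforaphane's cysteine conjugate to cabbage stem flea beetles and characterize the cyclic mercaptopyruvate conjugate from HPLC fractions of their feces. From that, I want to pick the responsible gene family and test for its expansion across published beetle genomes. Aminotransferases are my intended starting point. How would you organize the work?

Purified mercaptopyruvate conjugate from these feces can include material that still carried its cysteine nitrogen before purification. A 4-amino analogue partly converts to it during the workup, to an extent nobody has quantified. An aminotransferase expansion therefore could not be tied to this pathway through that metabolite alone.

Make the biochemistry your first aim. Run crude extracts and precursor-free diet controls on reversed-phase LC-MS, seeking the analogue at [M−H]− 295.025 before the conjugate at 296.009. Its absence would leave prior conversion possible. If you find it, feed [¹³C₃,¹⁵N]cysteine conjugate. The analogue gains four daltons and the mercaptopyruvate conjugate three, so resolve them by retention time at m/z 299.

The analogue may reflect enzymatic oxidation, but transamination could operate too, and labeling won't say which dominates. Try testing whether tissue extracts require a keto acid or oxygen for each product, allowing for oxidations that need no oxygen.

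Budget for both aminotransferases and amino-group oxidizing enzymes, and choose the family for genome comparisons only after an assay separates the routes.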